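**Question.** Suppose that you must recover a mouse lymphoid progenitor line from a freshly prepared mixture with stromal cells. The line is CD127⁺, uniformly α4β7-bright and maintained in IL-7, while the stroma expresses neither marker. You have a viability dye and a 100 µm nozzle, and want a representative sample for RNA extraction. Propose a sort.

**Model answer.** Marker selection biases a sample if some wanted cells lack the marker, much as demanding full-length sequence matches removes short RNAs from a bacterial library. Fresh marrow contains such a class. Late ILC2-committed precursors lose α4β7 as IL17RB appears, and must be sorted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ regardless of α4β7.

This line is uniformly bright, so there is no dim class to lose, and ordinary positive selection is appropriate. Filter the suspension, exclude dead cells and doublets, and draw the usual CD127⁺ α4β7⁺ progenitor gate around the whole positive population. Collect those cells directly into lysis buffer.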